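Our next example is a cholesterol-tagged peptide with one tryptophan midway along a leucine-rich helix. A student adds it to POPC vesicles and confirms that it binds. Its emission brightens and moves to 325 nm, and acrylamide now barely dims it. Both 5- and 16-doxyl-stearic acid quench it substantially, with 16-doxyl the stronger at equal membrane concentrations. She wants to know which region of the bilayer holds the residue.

Notice that the shallow probe quenches too. We distrust these comparisons when an anchored peptide responds only to 16-doxyl, since that group can probably snorkel up to a tryptophan lying in water. Here both probes reach the residue, as we expect for burial, and the blue shift and acrylamide protection agree. So she can proceed conventionally. She plots unquenched over quenched intensity against each probe's membrane concentration and compares the slopes. The steeper 16-doxyl slope places her tryptophan in the hydrocarbon core, nearer the deep label.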